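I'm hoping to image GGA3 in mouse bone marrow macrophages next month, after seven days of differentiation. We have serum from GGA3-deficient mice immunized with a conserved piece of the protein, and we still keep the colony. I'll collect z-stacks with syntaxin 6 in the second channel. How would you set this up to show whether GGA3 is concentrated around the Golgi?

Grow macrophages from null and wild-type littermates and stain them identically. Such serum binds GGA1 on blots even though the immunized mice make GGA1. Whether it does after fixation needs testing, and syntaxin 6 overlap won't tell the two apart. Before imaging, blot both day-seven cultures beside brain for every GGA, with purified standards. If GGA3 is scarce, most of the staining could be a paralog's. Call the signal GGA3 only if it vanishes in the null macrophages while paralog levels hold steady. Otherwise, report Golgi labeling and name the expressed paralogs as candidates.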